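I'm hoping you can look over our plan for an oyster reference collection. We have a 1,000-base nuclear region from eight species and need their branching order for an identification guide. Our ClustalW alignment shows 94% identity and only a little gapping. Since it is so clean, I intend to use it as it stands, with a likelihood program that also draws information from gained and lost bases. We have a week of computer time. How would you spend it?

Make gaps as missing your provisional analysis, and spend the week testing whether the indel model earns its place after ClustalW has handled the sequences.

A clean appearance is weak reassurance. ClustalW tends to replace neighboring gaps with mismatched bases while barely altering summary statistics. A single-residue indel model takes each resulting column as one homologous position, inserted no more than once, and reconstructs fictitious events. At your identity, expect it to risk losing its full topological benefit and finishing slightly behind.

1. Measure the gap runs. This model charges for every position separately. Mostly three-base runs can nearly abolish its gain even with perfect alignment, and a tail of long runs can make it substantially worse.

2. Generate many 1,000-base families on known eight-tip trees, with realistic divergence and indel lengths. Retain their true alignments.

3. Take out every gap and align again using your exact ClustalW options. This is the essential step, since omitting it flatters the indel model.

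4. Adjust the simulation until these realigned families match the oysters in identity and gap content.

5. Infer trees four ways, crossing the two gap treatments with the two alignment versions.

6. For each version, put the rates of correct topology into 100 × (indel − missing) / max(indel, missing). Resample the simulated trees with replacement to obtain an interval.

7. Adopt the indel model for the guide if the realigned interval lies above zero. Otherwise keep the provisional analysis. The true-alignment value only shows what perfect homology would offer.

8. If the guide will display relative divergence, also compare branch score distances, first rescaling every tree to an average branch length of one. Here the indel model can remain ahead by roughly a tenth.

My expectations rest on limited simulation evidence and may not transfer to other aligners or models. A margin of a few percent says little about your one tree, so flag any grouping on which the treatments disagree.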